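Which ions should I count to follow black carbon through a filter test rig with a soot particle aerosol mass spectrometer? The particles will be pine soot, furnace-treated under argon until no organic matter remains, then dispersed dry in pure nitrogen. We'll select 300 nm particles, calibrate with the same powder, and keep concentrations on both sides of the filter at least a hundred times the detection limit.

Most people would worry about weak signal downstream, but your concentration margin takes care of that.

A subtler issue is that an intense detection step can transform a sample and then report its own handiwork. In protein work, a label meant to reveal extra sulfur can make linked pairs appear as single subunits, probably by breaking a fragile bridge. With smoldering biomass smoke, your instrument's laser probably chars organics into apparent black carbon, which is why only C₁⁺–C₄⁺ should be counted there.

Charring needs something organic to char, however. Your furnace removes it, and dry nitrogen adds none, so the clusters, large or small, come from refractory carbon already in the particles. Use the ordinary sum of all carbon clusters, calibrate that same sum with your powder, and compare downstream with upstream.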